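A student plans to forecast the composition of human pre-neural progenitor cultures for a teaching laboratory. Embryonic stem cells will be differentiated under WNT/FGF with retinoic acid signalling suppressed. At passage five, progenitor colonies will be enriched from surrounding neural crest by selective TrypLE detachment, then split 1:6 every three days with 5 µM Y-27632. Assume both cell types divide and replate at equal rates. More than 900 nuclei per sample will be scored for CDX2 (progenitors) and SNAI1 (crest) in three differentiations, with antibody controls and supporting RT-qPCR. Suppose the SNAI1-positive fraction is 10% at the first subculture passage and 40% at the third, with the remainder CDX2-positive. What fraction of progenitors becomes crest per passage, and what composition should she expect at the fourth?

Selective TrypLE detachment separates cells by how readily they lift from the dish, so it enriches progenitors without removing every crest cell. Each later 1:6 split transfers a sample of the mixture. When both types divide and replate at equal rates, growth and splitting leave their proportions unchanged.

Could leftover crest cells have multiplied to produce the rise? They would need to outgrow the progenitors, taking the crest-to-progenitor ratio from 1:9 to 2:3, a sixfold advantage over two passages. The assumption of equal rates excludes this. Carryover can explain the initial 10%, but that share would stay at 10%, so the increase represents conversion.

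Progenitors fall from 90% to 60% across two intervals, from the first passage to the third. If a constant fraction, f, converts in each interval and crest cells do not revert, then:

0.90 × (1 − f)² = 0.60

This gives 1 − f = 0.816, so **about 18% of the remaining progenitors become crest per passage**.

At the same rate, the second passage would contain about 73% progenitors, and the fourth would contain 60% × 0.816, or 49%. She should expect **roughly 49% CDX2-positive progenitors and 51% SNAI1-positive crest at the fourth passage**, essentially a half-and-half culture.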